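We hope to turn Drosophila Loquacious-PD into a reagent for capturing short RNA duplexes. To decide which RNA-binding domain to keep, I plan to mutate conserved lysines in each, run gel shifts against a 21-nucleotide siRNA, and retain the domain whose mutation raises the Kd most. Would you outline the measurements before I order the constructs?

Make the choice depend on complex size as well as Kd. In the purified human relative TRBP, such mutations reduce siRNA affinity while producing a single, more retarded band, whose complex picks up further protein as concentration rises. The Kd change then can't be read as the mutated domain's contribution. Whether the fly protein does likewise has to be tested, and the TRBP conditions are a sensible start.

Titrate to 1,300 nM protein against 0.5 nM probe, with wild type on the same gel. Most importantly, compare all variants on Superdex 200 at 330, 650 and 1,300 nM, using 300 nM duplex and 150 mM NaCl. Add injections containing only RNA or only protein. If a mutant is oversized by itself, try a fresh purification or another substitution first.

Use your ranking if the compared steps share a stoichiometry. If either mutant complex is enlarged or growing, record its size and apparent Kd, then move to isolated domains, verify that they are monomeric, and choose by their own binding.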